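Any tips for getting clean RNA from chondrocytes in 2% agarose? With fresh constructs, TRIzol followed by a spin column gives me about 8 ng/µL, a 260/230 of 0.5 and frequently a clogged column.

Agarose carryover is the likeliest culprit, as it clogs the membrane and traps guanidine salts. I would remove it before the column:

- Snap-freeze and pulverise the construct, then use at least 1 mL of TRIzol per 50 mg. Avoid heating, which dissolves more agarose.
- Spin at 12,000 g for 10 minutes at 4 °C before adding chloroform, and keep only the supernatant.
- Take the aqueous phase conservatively and repeat the chloroform extraction before adding ethanol and loading.
- Include on-column DNase, an extra ethanol-based wash and a dry spin. Elute in 15 to 20 µL from a low-volume column.

If it still clogs, switch to a plant RNA kit or CTAB extraction, both suited to polysaccharide-rich samples. For mature, proteoglycan-rich constructs, try precipitating the aqueous phase before column cleanup, using 0.25 mL isopropanol plus 0.25 mL of 0.8 M sodium citrate and 1.2 M NaCl per mL of TRIzol.

Run a pellet with the same cell number alongside. A good yield there implicates the gel, while low yields from both suggest pooling constructs to reach about a million cells. At 8 ng/µL, the 260/230 is unreliable, so quantify by fluorescence and check for qPCR inhibition with a dilution series before discarding your existing samples.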